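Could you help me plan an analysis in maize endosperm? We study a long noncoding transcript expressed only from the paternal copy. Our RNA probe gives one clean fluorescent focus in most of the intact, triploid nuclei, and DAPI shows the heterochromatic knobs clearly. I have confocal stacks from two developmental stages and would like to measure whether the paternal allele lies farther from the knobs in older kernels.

First establish whether the focus sits at the gene. RNA can build up elsewhere, so a difference between stages could reflect only where the transcript collects. Evidence for such displacement is narrow, and being noncoding does not predict it, so test both stages directly.

1. Hybridize a biotinylated probe to undenatured, 3D-preserved material and develop it with tyramide, which survives denaturation. Include an RNase control and, ideally, a transcript known to remain at its locus.
2. Permeabilize briefly, denature, and hybridize a locus DNA probe in a second colour.
3. In nuclei showing all three copies, measure from the RNA centre to the nearest DNA centre: d = √(Δx² + Δy² + Δz²).
4. Choose a cutoff from your resolution, perhaps 1 µm, and confirm that the control transcript meets it. Report the distances and the fraction within it.

If foci consistently adjoin a locus, measure knob distances from that DNA signal. If many are remote, drop this tag, because even the closest copy need not be paternal. Your present stacks give only distances between RNA and knobs.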